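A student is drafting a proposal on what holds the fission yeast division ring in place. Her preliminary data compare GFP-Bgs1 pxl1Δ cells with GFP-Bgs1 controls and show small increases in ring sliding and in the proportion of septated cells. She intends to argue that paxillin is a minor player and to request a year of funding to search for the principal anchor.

Do her data justify that premise?

No. GFP-Bgs1 partially suppresses both pxl1Δ defects, while the controls have little to rescue. The gap between strains therefore shrinks.

What should she do before planning the search?

She should score both genotypes with and without the tag, using Calcofluor White, and take the effect from the untagged pair. Comparing the two gaps tests her own fusion, since the evidence covers only one construct.

What can she write meanwhile?

She can state that Pxl1 contributes to anchoring and that her GFP-Bgs1 measurements probably underestimate its role.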